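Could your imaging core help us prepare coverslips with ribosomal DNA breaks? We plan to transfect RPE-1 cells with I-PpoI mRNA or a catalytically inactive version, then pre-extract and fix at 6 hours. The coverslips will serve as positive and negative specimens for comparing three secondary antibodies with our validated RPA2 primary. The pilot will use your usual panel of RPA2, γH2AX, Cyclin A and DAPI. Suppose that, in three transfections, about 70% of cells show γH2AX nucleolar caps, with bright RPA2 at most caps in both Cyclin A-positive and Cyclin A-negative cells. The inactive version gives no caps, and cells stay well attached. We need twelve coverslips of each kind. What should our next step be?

These coverslips have a narrow job, which is to present bright RPA2 in a recognizable place so that three secondaries can be compared. Your supposed pilot gives caps in about 70% of cells across three transfections, none with the inactive enzyme, and good attachment. That points toward making the batch.

The detail that might give us pause is RPA2 in Cyclin A-negative cells, since extensive resection is usually associated with S and G2. If the coverslips later proved misleading, the likeliest explanation would be that the apparent RPA2 was really γH2AX signal, arriving through bleed-through or antibody cross-reaction.

How well does that fit? Ribosomal DNA is an unusual substrate, with many repeats available as templates, and persistent breaks moved to the nucleolar edge can plausibly be resected in G1. Your primary is validated, and the panel is in routine use. Also, a simple optical artifact should follow every comparably bright γH2AX cap, whereas RPA2 appears at most of them. I see little reason to suspect the signal.

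Some Cyclin A-negative cells might be misclassified because pre-extraction removes soluble protein. That would matter for a claim about the cell cycle, but it would not alter an antibody ranking. Transfection stress is an unlikely source of caps, given the clean inactive control. The uncapped 30% are harmless, and ordinary replication foci in the negative specimens should be distinguishable from caps by position and shape.

Your next step is to prepare the twelve active and twelve inactive coverslips, using the same pre-extraction and six-hour fixation. That provides four of each kind per secondary. Make them as one batch and allocate them randomly, so that transfection differences do not masquerade as antibody differences. Within each set of four, stain one without the RPA2 primary to reveal that secondary's own background. If the pilot looks as you describe, I am quite confident these specimens will serve, with no further pilot work needed.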